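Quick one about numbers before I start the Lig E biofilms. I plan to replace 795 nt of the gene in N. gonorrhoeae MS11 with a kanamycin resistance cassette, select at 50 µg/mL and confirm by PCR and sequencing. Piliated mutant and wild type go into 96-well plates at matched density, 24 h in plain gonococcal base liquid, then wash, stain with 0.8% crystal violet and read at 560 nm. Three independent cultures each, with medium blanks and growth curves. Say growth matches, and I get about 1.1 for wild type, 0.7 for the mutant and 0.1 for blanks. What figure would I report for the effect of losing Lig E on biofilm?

The signal begins with equal inocula of piliated cells. Over 24 h, their descendants either stay suspended, settle loosely or attach, and some lyse and contribute DNA to the matrix. Matching growth curves in the same medium make a simple shortage of mutant cells an unlikely explanation for lower staining.

The mutant also carries a kanamycin cassette, which could conceivably affect attachment. However, its product is a cytoplasmic drug-modifying enzyme with no expected adhesive role, and the biofilm medium contains no kanamycin. An expression burden large enough to remove over a third of the biofilm would probably also show in growth. The cassette is therefore an unlikely cause, although complementation would formally exclude it and any effect on neighbouring genes.

Washing then discards suspended and loosely held material. A fragile biofilm could lose more at this step, but with identical handling, that loss is part of the phenotype. Crystal violet binds the remaining live cells, dead cells and matrix, excess dye is rinsed away, and bound dye is dissolved for reading. Absorbances of 0.7 and 1.1 are within the usual linear range of a plate reader. Some signal also comes from the plate and dye retained on the plastic, which the 0.1 blank measures and which must be subtracted from both strains.

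The corrected values are 1.0 for wild type and 0.6 for the mutant, so the figure to report is about a 40% reduction in crystal violet-stained biofilm biomass at 24 h, or 60% of wild type, with no detectable growth difference. Using the uncorrected readings would understate the reduction as 36%.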